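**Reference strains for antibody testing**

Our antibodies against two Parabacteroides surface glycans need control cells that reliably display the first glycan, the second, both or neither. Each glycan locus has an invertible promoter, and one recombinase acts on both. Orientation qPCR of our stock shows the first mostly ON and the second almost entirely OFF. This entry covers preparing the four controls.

The customary route is to knock out the recombinase and sort through colonies, but these will overwhelmingly carry the stock's ON/OFF pattern. Use the knockout as an intermediate instead.

1. Confirm one markerless deletant. Any pattern will do, because it will be reshuffled.
2. Introduce an expressed copy of the recombinase on a plasmid that replicates in this host. This is the decisive step, since plasmid supply can make rare orientations common. An integrated copy would not readily be lost.
3. Maintain selection until qPCR shows both promoters well mixed, extending growth or adjusting expression as needed. The effect is known from just one Bacteroides enzyme and cannot be assumed here.
4. Subculture several lines without drug and patch for sensitivity, because losing the plasmid stops inversion.
5. Genotype about 30 cured colonies, which gives 95% odds of finding a pattern present at 10%. Rarer patterns need more colonies or allelic exchange.
6. Verify plasmid loss, stable orientations and expression of both loci before banking several isolates each. One locus can influence the other's output.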